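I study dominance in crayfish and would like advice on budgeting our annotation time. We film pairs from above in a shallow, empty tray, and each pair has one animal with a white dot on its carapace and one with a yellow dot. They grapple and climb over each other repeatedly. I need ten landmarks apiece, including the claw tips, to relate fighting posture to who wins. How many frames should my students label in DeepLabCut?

The project type matters more than the frame count. Multi-animal mode loses keypoints when bodies tangle, even with far more annotation. Choose single-animal mode, which outputs every part you name, and list 20 parts: `white_left_claw`, `yellow_left_claw`, and so forth. The paint lets the network distinguish them. Annotate both crayfish, favoring grapples, in batches of about 200 frames until held-out accuracy plateaus. Support beyond mice is thin, so check which mode correctly recovers the larger share of all hand-labeled points in unseen fights.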